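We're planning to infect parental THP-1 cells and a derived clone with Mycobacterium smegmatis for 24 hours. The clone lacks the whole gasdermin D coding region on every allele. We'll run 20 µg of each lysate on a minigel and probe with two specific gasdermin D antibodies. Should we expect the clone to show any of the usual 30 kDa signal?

You are reading one position that several molecules may occupy, which can conceal their differences. On an anion-exchange column, for instance, chains extended with alternating neutral and charged units can elute with their precursor and pass for it. In mycobacteria-infected THP-1 cells, two bands near 30 kDa can react with both of two antibodies, although only the upper matches the pore-forming fragment.

That matters when the answer depends on which fragment is present, and yours doesn't. Your parental cells may well contain both, but both come from gasdermin D, which the clone cannot make. Expect it to lack the entire signal, along with the full-length protein. Run the minigel as planned, with your usual loading control, and score presence or absence.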